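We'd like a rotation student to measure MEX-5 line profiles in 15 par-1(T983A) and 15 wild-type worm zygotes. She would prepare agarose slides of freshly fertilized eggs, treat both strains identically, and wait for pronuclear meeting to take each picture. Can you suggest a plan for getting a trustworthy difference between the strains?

Each profile would come from an egg that polarized while flattened and outside its mother. Such mutants can give variable readings, which identical controls need not cancel. Pressure could be responsible, or else dissection, buffer or imaging stress, with no clear front-runner. Have her cross early versus late mounting with pads versus spacers, comparing both strains' means and spreads at meeting. If early eggs differ, start by trying polarization in the uterus: require maternal pronuclear migration to be under way at coverslipping, and reject eggs that merely show two pronuclei.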